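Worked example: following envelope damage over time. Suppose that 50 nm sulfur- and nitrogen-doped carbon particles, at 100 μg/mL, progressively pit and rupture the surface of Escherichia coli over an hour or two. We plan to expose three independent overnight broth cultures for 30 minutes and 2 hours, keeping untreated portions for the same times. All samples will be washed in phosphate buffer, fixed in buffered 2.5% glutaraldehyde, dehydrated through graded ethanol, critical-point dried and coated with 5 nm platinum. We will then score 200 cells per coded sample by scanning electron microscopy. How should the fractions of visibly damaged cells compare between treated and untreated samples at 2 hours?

At 2 hours, the fraction of visibly damaged cells should be clearly higher in the treated samples than in the untreated ones, in all three cultures. Treated cells should show pits, torn surfaces and some collapse, while most untreated cells remain intact rods. Because the injury is progressive, the gap should be wider than at 30 minutes, although the information given does not fix the percentages.

Pits and ruptures an appreciable fraction of a cell's width are well within the resolution of scanning electron microscopy, and a 5 nm platinum coat is too thin to hide them. Glutaraldehyde cross-links the cells, preserving the damage present when they were fixed.

Could the preparation itself create the lesions? Fixation and dehydration can cause some shrinkage and wrinkling, but buffered fixative, graded ethanol and critical-point drying keep this modest. More importantly, untreated cells of the same age go through identical steps, so their score measures that background directly. To erase the difference, processing would have to damage most of the healthy cells, which is not expected of this routine method with E. coli. Coding the samples also keeps the scorer's expectations from favouring either group.

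With 200 cells per sample, the standard error of each fraction is at most about 3.5 percentage points. Compare treated and untreated fractions within each culture, using the three cultures as replicates, and attribute the excess damage to particle exposure.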